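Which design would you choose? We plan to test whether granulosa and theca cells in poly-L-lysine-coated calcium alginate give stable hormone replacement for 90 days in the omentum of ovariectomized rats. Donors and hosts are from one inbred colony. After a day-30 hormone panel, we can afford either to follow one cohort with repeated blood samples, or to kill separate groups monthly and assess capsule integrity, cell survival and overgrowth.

Many would favour the tissue series to watch for rejection of the cells, but that is unlikely within one inbred colony.

What matters more is that one option measures what the implant does and the other how it looks. Over months, a surrounding matrix can alter enough to affect secretion without breaking or killing anything. Your monthly explants could thus look excellent while estradiol ebbed, and with only the day-30 panel to go on, you would call a fading graft stable.

There is a specific reason to consider this. With a related coating, poly-L-ornithine, omental calcium capsules can deliver progressively less estradiol from about day 40-60, despite viable cells, minimal fibrosis, constant progesterone and suppressed FSH and LH. The gel may be calcifying, though that is unproven. Experience with calcium is inconsistent across labs, and your coating is different, so I can't say that yours will do it.

Take the blood series, and make it weekly through day 90, with estradiol measured directly in every sample alongside the other hormones. Bleed empty-capsule and ovary-intact rats on the same schedule, and fit each animal's estradiol slope after day 40. Keep the final explants for von Kossa staining, with a few early ones if funds allow. Should estradiol fall while progesterone stays put, examine the gel before pursuing luteinization. The remedy to try, promising but little tested, is strontium crosslinking, run beside an otherwise identical calcium group.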